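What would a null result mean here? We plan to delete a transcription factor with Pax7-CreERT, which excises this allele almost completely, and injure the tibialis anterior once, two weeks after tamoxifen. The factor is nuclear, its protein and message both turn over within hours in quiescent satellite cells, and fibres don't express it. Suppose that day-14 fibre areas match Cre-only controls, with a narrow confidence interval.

Best answer: With any null, ask whether the thing you disabled could still be working, since leftovers can make it seem irrelevant. Electrophysiologists meet this when they replace chloride to abolish an anion current, and the channel carries the replacement too.

The muscle example is CaMKII, which appears able to linger in dormant satellite cells three months after deletion. There you would injure once to deplete it, verify loss after regeneration, and score a second injury.

That problem needs a reservoir, and you have none. Two weeks is dozens of lifetimes for your protein and its message, and surviving fibres have nothing to contribute. Repair will begin without the factor. Keep the single injury, and conclude that the factor isn't needed for normal fibre size at day 14, within the limits of your interval.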